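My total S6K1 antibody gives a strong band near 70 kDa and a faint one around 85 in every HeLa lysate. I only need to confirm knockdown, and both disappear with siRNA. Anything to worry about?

No, that is the expected pattern. The S6K1 gene, RPS6KB1, produces both p70 and p85 from alternative translation start sites, and p85 is usually much fainter. Your siRNA targets the message for both, so losing the two bands together supports both the knockdown and the antibody's specificity.

Quantify p70 on an unsaturated exposure, normalize to total protein or a loading control, and compare it with non-targeting siRNA. Keep both bands in the figure and label them p70 and p85.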